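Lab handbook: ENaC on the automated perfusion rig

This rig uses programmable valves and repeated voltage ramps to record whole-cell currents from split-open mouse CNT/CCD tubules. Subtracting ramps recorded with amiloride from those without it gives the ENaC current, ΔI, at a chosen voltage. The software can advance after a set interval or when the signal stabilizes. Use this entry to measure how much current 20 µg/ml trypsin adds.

1. Disable the stability trigger, because the response peaks around 3–5 minutes and then decays.
2. Program continuous two-minute amiloride cycles with complete washout, so each yields a fresh ΔI.
3. Start trypsin in both lines at zero. Calculate R = ΔI(+3 min)/ΔI(−1 min) at one voltage to capture early activation.
4. Run matching cells through a mock exchange, and subtract their mean R from each treated R, because these currents also rise unaided.
5. Confirm the peak in pilots before finalizing the program, since these timings come from one laboratory.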